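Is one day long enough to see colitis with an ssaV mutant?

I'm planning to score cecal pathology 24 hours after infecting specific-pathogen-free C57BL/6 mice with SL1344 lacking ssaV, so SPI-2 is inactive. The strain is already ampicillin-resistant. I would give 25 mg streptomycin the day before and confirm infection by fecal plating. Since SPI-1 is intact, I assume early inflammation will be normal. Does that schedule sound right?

Keep the timing but change the drug. Despite intact SPI-1, streptomycin can leave your mutant colonizing well with little colitis at 24 hours. Ampicillin gives stronger pathology and roughly 100-fold more fecal lipocalin-2, a microbiota-dependent gap. If, as seems likely, the particular commensals that survive are what counts, plating Salmonella misses the deciding factor.

Measure lipocalin-2 before infection and with your day-one counts, looking for a rise far beyond 200 ng/g. Since your strain is already resistant, gavage 20 mg ampicillin once and infect 24 hours later.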